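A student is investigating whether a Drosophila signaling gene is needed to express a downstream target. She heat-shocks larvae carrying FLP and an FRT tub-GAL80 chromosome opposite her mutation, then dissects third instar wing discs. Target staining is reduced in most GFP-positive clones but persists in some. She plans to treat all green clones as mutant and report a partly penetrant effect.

**1. When would green clones be unreliable evidence of genotype?**

They are unreliable in larval central brain neuroblasts, which often silence intact GAL80 heritably and label heterozygous lineages. That tissue requires GAL4-independent genotyping and background counts.

**2. Does that concern change her plan?**

It does not. She is scoring wing discs, where such background is rare, so her reading is reasonable.

**3. How should she proceed?**

She should score staining blind alongside matched control clones, retain the normal-looking clones, and report affected clones divided by total clones. She can then investigate perdurance or position within the disc.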